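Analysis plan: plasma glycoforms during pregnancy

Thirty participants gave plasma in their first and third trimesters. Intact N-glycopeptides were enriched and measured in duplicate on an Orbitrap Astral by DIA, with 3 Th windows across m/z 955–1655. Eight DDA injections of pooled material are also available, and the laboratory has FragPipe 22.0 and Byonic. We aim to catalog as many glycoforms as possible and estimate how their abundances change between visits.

**Discovery.** The catalog will come from searching the DIA spectra directly in Byonic, with mass and charge computed from MS1. We will allow two precursors per scan and tolerances of 10 ppm for precursors and 20 ppm for fragments. Hits must pass a 1% false discovery rate in both duplicates.

**Rationale.** FragPipe 22.0's default glyco-N-DIA export discards glycans lacking UniMod identifiers, potentially nearly half our identifications. Further pool injections cannot restore them. We expect much shallower coverage from DIA-Umpire, and almost none from treating DIA as DDA in MSFragger.

**Quantification.** Before processing the cohort, we will export the DDA library and divide unique peptide-glycan pairs exported by pairs identified, overall and per composition. Absent compositions will be checked against the builder's UniMod table. Extending that table is an untested repair, acceptable only if restored glycans pass a second audit and receive quantities. Otherwise, trimester comparisons will be labeled as covering a subset.

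**Verification.** Because peptide-level error control does not validate glycans, we will inspect Y ions and monoisotopic assignments for key findings.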